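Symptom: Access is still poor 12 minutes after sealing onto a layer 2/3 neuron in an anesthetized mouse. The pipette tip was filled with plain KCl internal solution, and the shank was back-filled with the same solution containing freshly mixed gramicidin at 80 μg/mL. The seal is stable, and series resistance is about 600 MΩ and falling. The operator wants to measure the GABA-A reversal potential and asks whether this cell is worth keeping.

Most people would first give the patch more time, allowing the customary 30–60 minutes. Do that here.

Such patience becomes wasteful when warm, fresh gramicidin at 80 μg/mL touches the membrane from the moment of sealing. In mouse cortex in vivo, those patches reportedly either pass below 100 MΩ within about 10 minutes or never become usable. This pipette, however, has plain solution in its tip. Gramicidin must diffuse down to the membrane before pores can accumulate, so a high reading at 12 minutes is unsurprising.

Keep applying −10 mV steps, and divide 10 by the transient's peak in nA to obtain series resistance in MΩ. Begin recording when it settles below 100 MΩ. Replace the pipette if the seal deteriorates or your normal allowance runs out.

Once recording, watch the GABA-A reversal potential. An abrupt, lasting move toward 0 mV means that the patch has ruptured and pipette chloride has entered the cell. Breaking in deliberately at the end should produce that shift if the patch held.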